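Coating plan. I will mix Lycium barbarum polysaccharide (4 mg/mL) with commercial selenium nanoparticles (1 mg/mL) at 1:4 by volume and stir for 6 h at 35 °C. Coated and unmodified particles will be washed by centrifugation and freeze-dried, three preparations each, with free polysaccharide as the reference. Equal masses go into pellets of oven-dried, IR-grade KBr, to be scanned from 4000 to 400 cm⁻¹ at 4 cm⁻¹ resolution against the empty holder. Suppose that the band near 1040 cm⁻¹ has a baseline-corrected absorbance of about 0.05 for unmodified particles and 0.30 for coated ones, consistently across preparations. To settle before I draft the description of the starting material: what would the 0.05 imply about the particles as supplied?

Since you are scanning against the empty holder, anything in the pellet counts towards that 0.05, so I would first consider the KBr. Potassium bromide itself is transparent at 1040 cm⁻¹. Its usual contaminant, water, absorbs near 3400 and 1630 cm⁻¹, while scattering gives a broad slope that your baseline correction largely removes. An impurity would have to absorb about 11% of the light in a distinct band to explain your reading. That is far more than I would expect from dried, IR-grade material, where any such feature should be roughly a few thousandths of an absorbance unit. A plain KBr pellet would document this, but is unlikely to change the interpretation.

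Polysaccharide carried over on the mortar or die could also give this band. However, it would have to supply a sixth of the coated signal in every unmodified preparation. With ordinary cleaning, carry-over should be much smaller and more erratic than that.

That leaves the particles. Elemental selenium has its fundamental vibrations below your scan range, at around 250 cm⁻¹ and lower, and the main selenium-oxygen stretches of an oxidised surface lie below about 950 cm⁻¹. Neither accounts well for a band at 1040 cm⁻¹. Commercial selenium nanoparticles, though, are commonly made with a stabiliser, and many stabilisers absorb here through C–O or sulfur-oxygen stretching.

The 0.05 therefore most likely means that the particles arrive with a capping agent or synthesis residue that survives washing. I would describe them as "commercial selenium nanoparticles without added polysaccharide, showing a weak band near 1040 cm⁻¹ consistent with residual stabiliser", and avoid calling them bare. Ask the supplier what was used, since one band cannot identify or quantify it. The rise to 0.30 still supports retention of added polysaccharide.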